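Counting galectin-8 spots is meant to reveal damaged membranes inside cells, where this protein gathers. I read that in macrophages the calcium chelator BAPTA-AM stops it gathering. The spots vanish although the damage persists, and the chelator looks protective.

Likewise, the enzyme β-galactosidase is used to report how strongly oxidants switch on a bacterial gene. It can read too low, probably because the oxidants harm the enzyme or its production. Both treatments suppress the evidence by which they're judged.

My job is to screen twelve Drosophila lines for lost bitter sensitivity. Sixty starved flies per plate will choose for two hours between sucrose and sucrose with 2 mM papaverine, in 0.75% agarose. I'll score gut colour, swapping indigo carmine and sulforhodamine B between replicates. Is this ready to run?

Gut dye is my galectin or enzyme, and papaverine my chelator or oxidant. The resemblance only tells me where to look, but papaverine is known to make indigo carmine less visible over time, by an unknown mechanism. Blue papaverine meals could go unseen, inflating avoidance and lowering participation. An insensitive line might look sensitive, and I'd lose a hit.

Unlike those reporters, my blue can simply be moved to the untreated food. Every test plate will have sulforhodamine B (0.5 mg/mL) with papaverine and indigo carmine (0.25 mg/mL) in plain sucrose. I'll alternate positions, never dyes, and measure each line's dye preference on red sucrose against blue sucrose.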